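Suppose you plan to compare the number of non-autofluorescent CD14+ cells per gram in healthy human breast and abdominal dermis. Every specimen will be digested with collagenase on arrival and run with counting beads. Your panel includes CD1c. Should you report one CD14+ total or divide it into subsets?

**What is the usual approach, and when does it mislead?**
A pooled CD14+ gate is usual. It can mislead when digests are compared with cells that crawl out of cultured dermis, because CD1c− cells can stay behind, making subset differences resemble maturation. Evidence is thin and labs' results differ, so that design requires checking which subsets emigrate.

**Can that happen here?**
No. Every specimen is digested fresh, so migration selects nothing.

**What should you report?**
The question concerns all CD14+ cells, so report the pooled total per gram for each site.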